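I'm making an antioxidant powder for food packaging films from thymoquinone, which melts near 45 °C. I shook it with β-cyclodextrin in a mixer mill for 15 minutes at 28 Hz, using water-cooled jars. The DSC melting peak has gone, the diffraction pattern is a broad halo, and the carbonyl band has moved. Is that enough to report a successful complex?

A powder that has lost much of its active compound can give the same three signals as a good complex. Ball impacts create local heat and shear even in cooled jars, so first find out how much thymoquinone survived.

Extract several portions and quantify it by HPLC, with an unmilled blend as the extraction control. Divide intact compound mass by powder mass and compare that with your recipe. If a large shortfall persists after longer extraction and counting jar rinses, try freeze-drying and assay again. Interpret the scans once the content is known.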